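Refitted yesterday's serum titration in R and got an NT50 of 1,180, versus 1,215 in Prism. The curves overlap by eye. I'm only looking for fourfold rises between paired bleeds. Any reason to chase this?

No, those are effectively the same answer. They differ by about 3%, or 0.04 of a twofold dilution step, whereas a fourfold rise is two full steps. Repeating the assay would usually move the titre far more than changing the software did.

Small gaps like this generally come from slightly different fit settings, such as whether the top and bottom are fixed, how points are weighted, or whether you fit individual replicates or their means. With overlapping curves, I wouldn't spend time finding out which.

Pick one program and use it for every sample. I'd choose R if you have many sera, since a saved script treats them all alike, but Prism is just as good if your earlier results are already there. Keep the model, constraints and normalisation the same throughout, and note whether NT50 means the curve's midpoint or the dilution giving 50% of the virus control. Those two definitions can diverge for weak sera that never reach full neutralisation.

What helps most is running both bleeds from each subject on the same plate, so that day-to-day variation largely drops out of the ratio. If a pair lands near your cutoff, say between threefold and fivefold, repeat the two together under a rule you've set in advance. For yesterday's serum, record the value from your chosen program and carry on.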